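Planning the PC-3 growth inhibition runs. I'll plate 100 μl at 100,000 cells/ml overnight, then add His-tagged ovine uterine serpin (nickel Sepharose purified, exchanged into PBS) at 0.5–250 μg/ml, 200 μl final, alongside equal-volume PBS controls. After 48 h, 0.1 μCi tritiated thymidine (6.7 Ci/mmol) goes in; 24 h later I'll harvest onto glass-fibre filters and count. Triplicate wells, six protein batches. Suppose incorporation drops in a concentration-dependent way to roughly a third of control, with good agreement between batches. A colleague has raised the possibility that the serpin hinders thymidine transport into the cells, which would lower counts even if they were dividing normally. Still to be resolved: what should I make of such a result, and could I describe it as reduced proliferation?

I'm picturing one of the 10,000 PC-3 cells in a well. It attaches overnight, meets the serpin, and lives with it for 48 hours before any label appears. If its cycle slows, it has fewer descendants by then, and fewer of them copy DNA during the final day. Both changes lower the counts.

Could it instead be dividing normally while shutting thymidine out? The label amounts to about 15 pmol, or 75 nM, far below transporter saturation, so a transport block could reduce incorporation. But it would have to remove about two-thirds or more of the entry capacity and hold it down for 24 hours. Nucleoside transporters equilibrate thymidine within seconds to minutes, and trapping by thymidine kinase usually limits labelling, so a partial block would have a muted effect. I also see no particular reason for a serpin to bind these transporters or sequester thymidine. The idea isn't strictly excluded, but it needs a strong, additional activity for which there is no evidence here.

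I also wonder whether a control cell is still cycling when the label arrives. With a doubling time of roughly 25–35 hours, I estimate 30,000–40,000 cells per well at that point, approaching confluence by harvest. They may slow somewhat and draw down the label. Both effects would lower control counts and make the inhibition look smaller, so they would not create this result. The matched PBS takes care of medium dilution.

I would read a concentration-dependent fall across six batches as real growth inhibition, and describe it as reduced proliferation, measured by tritiated thymidine incorporation. I wouldn't translate a third of the counts into a third of the cells, or claim that it distinguishes arrest from some cell loss. A parallel viable cell count at 72 hours would answer my colleague directly, and I expect it to fall too, probably less steeply.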